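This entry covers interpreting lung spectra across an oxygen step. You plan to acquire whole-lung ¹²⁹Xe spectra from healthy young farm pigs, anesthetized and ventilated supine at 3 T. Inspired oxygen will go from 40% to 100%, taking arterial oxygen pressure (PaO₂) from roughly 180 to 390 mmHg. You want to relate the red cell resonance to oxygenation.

A quick reading against the human curve would report desaturation just as the pig receives more oxygen. In pigs, the resonance normally drops from around 209 to 207 ppm over this step, with arterial blood saturated throughout. Blaming the reference is also wrong, because drift would move the membrane peak equally, and that stays near 197 ppm.

To verify the response, work before contrast and at a fixed inflation. Allow 20 minutes at each setting before sampling PaO₂ and scanning. Then restore 40%, confirm baseline PaO₂, and scan a third time. Subtract the membrane position from the red cell position in each spectrum.

- If this gap holds steady although PaO₂ rose, examine regional maps and do not use the expected values above.
- If it contracts without reopening, investigate the time elapsed or a change in the lungs.
- If it contracts and reopens, add intermediate oxygen levels in random order and fit your own curve against PaO₂.

Interpret the spectra with that pig curve, and keep inspired oxygen equal whenever you are testing something else.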